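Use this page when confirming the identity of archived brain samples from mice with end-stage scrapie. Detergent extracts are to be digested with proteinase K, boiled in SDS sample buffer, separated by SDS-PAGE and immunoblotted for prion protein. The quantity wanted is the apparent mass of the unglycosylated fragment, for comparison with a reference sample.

1. Confirm what is being sized. Intact, detergent-treated rodent prions can elute misleadingly late from detergent-free size-exclusion columns. Labs differ on this, so such preparations need their own sedimentation check. Here, boiling in SDS releases individual chains and no column is involved, so ordinary markers are appropriate.
2. Run markers and the reference beside the samples, because migration varies between gels.
3. Plot log marker mass against migration, because this is roughly linear within the resolving range.
4. Interpolate the unglycosylated band and report its apparent mass beside the reference's.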